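To find out whether an HIV envelope protein is well expressed and properly processed, vaccine researchers stain cells with antibodies against its receptor-binding site. Yet an abundant, correctly processed protein can hardly stain, because a nearby sugar chain shields that spot. Antibodies aimed elsewhere reveal it. Any count made by binding is really a count of reachable sites.

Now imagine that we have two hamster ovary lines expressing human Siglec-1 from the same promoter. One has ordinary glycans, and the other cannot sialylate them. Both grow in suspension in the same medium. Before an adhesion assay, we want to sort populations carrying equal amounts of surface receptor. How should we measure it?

Notice that our samples differ in something that the target itself binds. Wherever a partner crowds a recognition site, the sample with more of that partner can read too low. Siglec-1 holds sialic acids on its own cell, so these could do in our ordinary line what the sugar chain does on the envelope protein. Match the lines for brightness, and we might select ordinary cells with more receptor, spoiling the adhesion comparison.

Can we simply avoid antibodies that block ligand binding? Here the analogy gives out, and you have to know the clones. On mouse lymphoid cells overexpressing the human receptor, staining with the nanomolar antibody 7-239 rises after neuraminidase, without implying extra protein. Staining with 7D2 hardly moves, though both clones block ligand.

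So start with 7D2, and test it in these hamster cells. Give aliquots buffer or 0.4 U/ml Clostridium perfringens neuraminidase for an hour at 37 °C, and confirm that MAL-II lectin staining falls on the ordinary line. Try each clone in its own tube, and sort on 7D2 if its signal stays nearly level.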